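In fluorescence lifetime imaging, pooling each cell's photons before a two-exponential fit gives consistently longer mean lifetimes than fitting small pixel neighborhoods (kernels). This happens in healthy human retinal pigment epithelium, even when both methods meet the photon threshold, fit well and track each other closely. Comparing per-cell results with pixel-based groups or reference values therefore risks mistaking an analysis offset for biology. And despite pooling, a single cell's fitted components repeat poorly and its mean lifetime only moderately, while its phasor coordinates repeat very well. One possible cause of the offset is that extra photons fill in the decay's sparsely sampled slow tail. Alternatively, the methods may sample different light, since kernels include cell borders that masks omit.

1. Check your own data, because results differ between labs. Analyze a few recordings both ways to measure the offset, and split each into halves, such as forward and backward scans, to compare per-cell repeatability of phasors and fitted values. Do this even if lifetime is unrelated to photon count within an image.

2. Never mix methods across compared groups, even for phasors, which also shift slightly with pooling. If the offset matters next to the effect you seek, first try reanalyzing all groups and reference data with one method at similar photon counts.

3. For a workable pooling procedure, sum the raw histograms within each cell, excluding one-pixel borders and partial cells. Fit two exponentials by maximum likelihood, requiring at least 300 photons.

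4. Compare single cells using the phasor coordinates g and s, calculated from each pooled histogram at the laser repetition frequency. Their advantage is repeatability, and fitted values can still classify the metabolic states of cultured cells better.

5. Interpret component lifetimes and their weights as image averages, which repeat well.

The offset can depend on photon count and fitting algorithm. In solutions and cultured cells, kernel fits can underestimate lifetimes at low counts. There, pooling largely removes the bias, and the methods converge with ample photons. In dim retinal regions, fixed kernels can instead lengthen fitted lifetimes. Larger kernels can also raise the long-lifetime fraction under least squares while barely changing it under Bayesian fitting.

The pigment epithelium findings are established for one relatively bright channel and one fitting package, and do not show which method is more accurate. With other channels, software or tissues, or with disease, run the check before assuming the methods agree. Then choose one method for the whole comparison, and compare single cells by phasors unless your check shows that fitted values also repeat well.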